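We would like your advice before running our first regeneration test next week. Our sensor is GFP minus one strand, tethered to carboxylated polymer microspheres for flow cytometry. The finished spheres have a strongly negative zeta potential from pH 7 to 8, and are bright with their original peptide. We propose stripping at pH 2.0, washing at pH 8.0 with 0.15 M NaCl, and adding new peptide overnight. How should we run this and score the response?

Your proposed buffers are a sensible starting point. The case that needs special treatment is a positively charged support, such as Ultrabithorax protein fiber. As that material returns from acid, negative residues surrounding the open GFP site are thought to latch onto it, and about 1.0–1.25 M NaCl is needed through stripping and refolding to keep the site available. Your spheres are negative at refolding pH and will repel those residues, so you have no reason to add that much salt.

Proceed as follows.

1. Save some untreated spheres as the brightness reference, and use uncoupled spheres as the blank.
2. Treat the rest with 100 mM glycine-HCl, pH 2.0, for 10 minutes. Remove the liquid before neutralizing so that released peptide cannot return.
3. Wash three times in your pH 8.0 buffer with 0.15 M NaCl.
4. Divide the suspension and leave it overnight, giving only one portion new peptide.
5. Gate on single spheres and subtract the blank from each median fluorescence.

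Report the ratio of the peptide portion to its unsupplemented partner, along with each as a percentage of the untreated reference.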